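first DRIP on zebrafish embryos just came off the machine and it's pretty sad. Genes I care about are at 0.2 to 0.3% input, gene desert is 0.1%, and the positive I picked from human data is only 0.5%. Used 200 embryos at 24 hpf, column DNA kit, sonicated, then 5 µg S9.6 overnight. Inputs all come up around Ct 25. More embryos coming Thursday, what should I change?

Change the extraction first. Column kits can lose hybrids through hot lysis, chaotropic salts and the RNase A step. Dechorionate and deyolk on ice, lyse overnight at 37°C in TE with 0.5% SDS and proteinase K, then gently extract with phenol/chloroform and precipitate. Skip RNase A and vortexing.

Sonication is the next suspect, since it can disrupt R-loops. Digest overnight with HindIII, EcoRI, BsrGI, XbaI and SspI, checking that none cuts your amplicons. Measure DNA by Qubit and use about 4 µg per 5 to 10 µg S9.6. Collect 400 to 500 embryos if you can, so there's enough for a matched RNase H-treated control.

Your positive may also just be weak in fish. It's already fivefold over the desert, so the IP may be partly working. Add rDNA and a couple of highly expressed genes such as actb1 and eef1a1l1.

To tell these apart, process human cells alongside if you have any. RPL13A should give several percent of input or more. If it fails too, suspect the prep or antibody. If it and the fish positives work, your genes may be diluted by non-expressing tissues. Even 0.3% can be real if it's reproducible and RNase H-sensitive, and dissected or sorted cells with a low-input method such as CUT&Tag would be the next step.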